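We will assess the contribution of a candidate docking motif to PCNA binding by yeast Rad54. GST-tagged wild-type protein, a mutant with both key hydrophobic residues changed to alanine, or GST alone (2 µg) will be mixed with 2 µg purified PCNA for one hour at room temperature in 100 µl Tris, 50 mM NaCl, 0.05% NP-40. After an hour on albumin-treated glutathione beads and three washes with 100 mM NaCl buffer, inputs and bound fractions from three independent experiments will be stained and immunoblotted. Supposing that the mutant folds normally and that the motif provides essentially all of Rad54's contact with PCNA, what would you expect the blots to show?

Picture a PCNA ring in your tube. It spends two hours at roughly 0.2 µM, meeting a similar concentration of Rad54, under conditions mild enough that it should remain a trimer. On wild-type bait, it docks when the motif's hydrophobic residues enter its pocket. On the mutant, those anchors are missing, so encounters are brief.

Could low salt hold it there anyway? At 50 mM NaCl, acidic PCNA may brush against basic patches on Rad54, and dimeric GST offers some avidity. But hiding the difference would require those contacts to retain it nearly as well as the intact motif, and you have stipulated that little other contact exists. Removing both anchors should cost orders of magnitude in affinity, with no excess of protein sufficient to compensate.

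During the three washes, free PCNA disappears and the salt doubles, so loosely held rings leave. Some will leave wild-type bait too, but avidity and rebinding within the beads favour their retention over brisk washes.

I would expect a clear PCNA band with wild-type Rad54, probably a modest fraction of input, and little or none with the mutant, close to GST alone. PCNA inputs should match, as should recovery of the two Rad54 baits.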